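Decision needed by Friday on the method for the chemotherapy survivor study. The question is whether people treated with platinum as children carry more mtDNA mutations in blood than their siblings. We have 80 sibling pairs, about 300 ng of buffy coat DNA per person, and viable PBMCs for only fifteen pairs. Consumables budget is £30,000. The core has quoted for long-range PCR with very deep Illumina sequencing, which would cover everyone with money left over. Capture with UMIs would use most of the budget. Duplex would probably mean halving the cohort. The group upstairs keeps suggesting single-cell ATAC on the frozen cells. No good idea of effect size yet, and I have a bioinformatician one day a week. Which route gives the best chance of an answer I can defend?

I'd choose UMI capture on all 80 pairs. With an unknown effect size you need the full cohort, and error correction makes low level calls defensible.

1. Pilot about eight pairs with replicates, using roughly 100 ng per library, to establish the error floor and variance.
2. Process siblings together, blinded.
3. Prespecify a paired burden comparison above a validated threshold, perhaps 0.5%, adjusting for age, consensus depth and blood counts where available.

Duplex is better if you expect mutations mainly below about 0.1%, so run it on a few pilot pairs and switch if UMI errors swamp the signal. Long-range PCR suffices only for variants above roughly 1%, and possibly 5%, because depth doesn't remove systematic errors. That floor varies by workflow, so you'd need to check replicates and the substitution spectrum. Save the PBMCs for follow-up, as fifteen pairs is thin. Before Friday, ask whether the capture can use duplex adapters, allowing deeper resequencing later.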